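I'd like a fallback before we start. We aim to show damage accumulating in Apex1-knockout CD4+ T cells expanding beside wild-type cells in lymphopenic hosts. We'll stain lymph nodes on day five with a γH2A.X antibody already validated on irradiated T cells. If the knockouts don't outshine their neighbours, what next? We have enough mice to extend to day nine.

People would usually blame the antibody, but your irradiated cells have cleared it. I'd look instead at whether injury can register once you have disabled part of the cell's workings. If a step leading to the readout stalls, more injury needn't give more signal. In malaria screens, raising a drug to host-toxic doses can make it seem less effective, possibly because liver cells no longer dispose of damaged parasites.

Your stalled steps are probably cutting at abasic sites and replication itself, both of which feed γH2A.X. Waiting until day nine could just yield another apparent negative.

Healthy T cells light up when they proliferate, and those without Apex1 can stay dim while accumulating lesions and dying. Experience varies from lab to lab, so establish whether yours do. Anticipate wild type above knockout, reading that as replication and repair signalling. Spend the spare mice on days four to five: label with a division dye, sort by genotype and division, quantify abasic sites with an aldehyde-reactive probe, and stain a portion for cleaved caspase-3 and annexin V.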